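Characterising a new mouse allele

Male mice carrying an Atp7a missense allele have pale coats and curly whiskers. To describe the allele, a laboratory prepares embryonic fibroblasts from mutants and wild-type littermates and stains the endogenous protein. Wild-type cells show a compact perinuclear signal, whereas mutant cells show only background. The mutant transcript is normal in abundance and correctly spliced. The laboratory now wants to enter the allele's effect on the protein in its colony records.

Run a Western blot before recording the allele as a protein null. Load equal amounts of whole-cell lysate from mutant, wild-type and Atp7a-deleted cells, and include a loading control. The deleted cells establish which band is specific.

The blot is needed because staining depends on local concentration. Native ATP7A stands out when packed into the trans-Golgi network, but the same quantity spread across the cell can sink into background. Copper loading demonstrates this, since it disperses the protein and makes even wild-type cells look faint. With normal RNA, failed Golgi localisation should therefore be suspected before degradation.

A band of normal strength means that the protein is present but fails to concentrate. Naming its actual location requires fractionation or surface labelling. A weak band suggests instability, which can be examined by comparing cultures grown at 30 °C and 37 °C on one blot. More protein at 30 °C supports a folding defect.

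The expectation of dispersal rests on only a few human lines, so each mouse allele needs its own blot.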